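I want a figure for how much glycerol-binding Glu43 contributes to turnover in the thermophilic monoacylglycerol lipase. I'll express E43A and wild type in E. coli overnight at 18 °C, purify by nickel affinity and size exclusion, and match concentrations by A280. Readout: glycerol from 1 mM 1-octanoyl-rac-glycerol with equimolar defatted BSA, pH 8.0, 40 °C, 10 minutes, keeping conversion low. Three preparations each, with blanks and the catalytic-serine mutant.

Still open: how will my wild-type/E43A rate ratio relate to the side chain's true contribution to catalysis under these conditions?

Your ratio depends on equal A280 meaning equal amounts of working enzyme. Replacing glutamate with alanine leaves the extinction coefficient essentially unchanged, but misfolded mutant would exaggerate the residue's contribution. To create even a twofold effect, half the purified E43A would have to be inactive. That is unlikely for a single pocket substitution in a thermophilic protein expressed at 18 °C, selected by size exclusion and assayed at only 40 °C. Matching elution profiles would be reassuring.

The BSA does more than carry substrate, since it also binds some of it, takes up released octanoate and can bring weak esterase activity. Your blanks and serine mutant cover background hydrolysis, and removing fatty acid helps preserve initial rates. Substrate binding lowers the free concentration below 1 mM, equally for both enzymes. That matters to interpretation if E43A raises Km, because the two would then be differently saturated, but weaker binding is a real part of what losing Glu43 costs under your conditions.

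Stray glycerol from storage buffer or concentrator membranes could also enter your readout. Just 0.01% is roughly 1 mM, well above your product signal. However, size exclusion into glycerol-free buffer removes it, and zero-time blanks containing each enzyme would reveal any introduced afterwards, so it shouldn't bias the result.

I would expect your ratio to be a fair measure of the side chain's net contribution, relative to alanine, under these conditions, provided the E43A signal is above background. Go ahead, and report it as the fold effect on hydrolysis of 1 mM racemic substrate with BSA at pH 8.0 and 40 °C. It combines binding and chemical effects, so you would need substrate curves only if you want to separate kcat from Km.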